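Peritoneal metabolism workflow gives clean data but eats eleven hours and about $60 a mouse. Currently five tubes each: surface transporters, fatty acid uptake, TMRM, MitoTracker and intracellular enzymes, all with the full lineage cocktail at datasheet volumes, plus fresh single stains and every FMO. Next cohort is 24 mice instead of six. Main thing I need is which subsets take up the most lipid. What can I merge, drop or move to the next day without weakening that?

Run one live tube per mouse containing lineage markers, viability dye, the uptake probe and your surface transporters. That answers your main question with 24 sample tubes instead of 120.

- Merge the transporters into the uptake tube, provided the channels allow it. Do the uptake first and stain cold afterwards, so that anti-CD36 can't interfere. Check each subset once against a tube kept cold, since MHCII-high macrophages gain surface CD36 during the warm pulse and the values may not match your earlier cohort.
- Drop TMRM and MitoTracker, as neither measures uptake. If you still want them, run three or four mice per group on a separate day, with TMRM read live.
- Move the enzymes to the next day. Stain spare cells for viability and lineage, fix, wash and refrigerate them, then permeabilize in the morning. You can also hold off until the uptake results show which are worth staining.
- Titrate the antibodies and stain in 50 µL in a 96-well plate. Many work at a quarter to half of the datasheet amount, but titrate on peritoneal cells with Fc block.
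- Keep FMOs only for dim or continuous markers, made once from pooled cells.
- Reuse compensation if settings, antibody lots and daily QC are stable, but refresh tandems and the probe control, which needs cells.

Keep your existing probe concentration and pulse time, an ice control on pooled cells, and a no-probe aliquot for each mouse if you can. Large peritoneal macrophages are very autofluorescent, so subtract background separately for each subset. They are also bigger, so report scatter alongside median uptake.

Rank subsets on the probe within each mouse, and keep both MHCII and CD206 in the cocktail. In naive mice, expect the small MHCII+CD206+ cells to take up more BODIPY C16 than the large residents despite lower CD36 in a cold stain, possibly because it misses internalized receptor.

The main new risk is timing drift. Work in three or four batches of six to eight mice with groups balanced across them, keep lavages on ice, start and stop uptake with a multichannel, and acquire each batch promptly without fixing. If that is still too long, use two balanced days.

Try the shortened version alongside the old one on two mice first. If the subset ranking for uptake holds, go ahead, and expect antibody costs to fall by at least 80% for the uptake-only version.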